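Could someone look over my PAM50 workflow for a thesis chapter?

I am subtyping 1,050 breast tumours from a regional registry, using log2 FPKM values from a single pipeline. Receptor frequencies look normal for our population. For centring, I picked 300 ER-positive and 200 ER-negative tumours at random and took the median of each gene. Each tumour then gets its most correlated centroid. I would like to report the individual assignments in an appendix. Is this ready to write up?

Not quite. Pick another 500 and you should expect something like fifty entries in that appendix to change. Your medians may have tiny standard errors, but lots of tumours have an equally tiny gap between their first and second centroids.

You can cut that to roughly ten entries by centring on an average of subtype averages. With your existing assignments for all 1,050 tumours, compute this for each gene:

reference = (Luminal A mean + Luminal B mean + HER2-enriched mean + Basal-like mean) / 4.

Include Normal-like and divide by five only if it is consistently well populated. Take the means from your log2 FPKM before any centring, subtract the new reference from those same values, and assign again by Spearman correlation. The random pick now acts only through the initial labels, and equal weighting keeps the commonest subtype from setting the baseline.

For the chapter, report pairwise agreement over about ten complete reruns, and identify unstable or nearly tied cases. Present this as reproducibility rather than accuracy. Print the reference too, noting that it suits only identically processed FPKM data.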